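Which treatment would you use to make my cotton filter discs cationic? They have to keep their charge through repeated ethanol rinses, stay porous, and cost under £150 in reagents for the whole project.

I would use CHPTAC, the standard reagent for cationising cotton, with sodium hydroxide. It attaches quaternary ammonium groups covalently, so the charge survives ethanol and is largely independent of pH, and it leaves no film to block the pores. A few hundred millilitres of the usual 60 to 65% solution, plus alkali, should fit within £150.

For about 5 g of discs, dissolve 3 g of sodium hydroxide in 90 mL of water, cool, and add 10 g of the CHPTAC solution just before use, because alkali both activates it and gradually destroys it. Immerse the discs and leave them covered at room temperature for 24 hours. Rinse with water, then 1% acetic acid, then water until neutral. Finish with ethanol and dry flat, which helps keep the pores open. Paper discs are fragile in alkali, so hold them between pieces of polypropylene mesh and avoid stirrer bars. Use gloves, goggles and a fume hood, as the bath is caustic and the epoxide it generates should be handled as a carcinogen.

Try a few discs first, including an alkali-only control. Put them through your full ethanol rinse sequence, dip them in a dilute anionic dye such as Orange II, and wash with water. Treated discs should stay strongly coloured while controls wash nearly white. Check their diameter and time a fixed volume of water through each as well. If the colour is weak, repeat the treatment. If flow slows, halve both reagents, since highly charged cotton swells.

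The ready-made epoxide, GTMAC, gives the same surface with less alkali, but usually costs more and keeps less well. If your discs fall apart in the bath, use PAE wet-strength resin instead: soak in a 0.5% solution, blot, dry, cure at 105 °C for 15 minutes and rinse. It strengthens the paper, although its charge is more sensitive to pH.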